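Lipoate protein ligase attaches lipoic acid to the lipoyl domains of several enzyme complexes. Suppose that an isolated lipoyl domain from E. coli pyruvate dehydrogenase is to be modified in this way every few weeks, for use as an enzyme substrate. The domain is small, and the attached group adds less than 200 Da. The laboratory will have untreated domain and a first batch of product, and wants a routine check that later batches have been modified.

It is tempting to exclude SDS-PAGE because the mass change is so slight, but mobility does not always follow mass. His-tagged E. coli GcvH gains only 126 Da on octanoylation, yet runs visibly ahead of its apo form on a 12% gel. That behaviour is not established for other acceptors or for lipoylation, so a three-lane test should decide the method here.

Load untreated domain, product and a 1:1 mixture of the two side by side on an SDS gel that retains the small domain. The mixture is the decisive lane, because two forms resolved within one lane cannot be explained by uneven running across the gel. Count only bands belonging to the domain, and disregard the ligase.

If the mixture gives two bands, note which matches the product, without assuming it will be the upper one, and check later batches by SDS-PAGE beside untreated domain and a no-enzyme control. If it gives a single band, confirm lipoylation by intact mass, and then try HPLC or native PAGE as the routine check.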